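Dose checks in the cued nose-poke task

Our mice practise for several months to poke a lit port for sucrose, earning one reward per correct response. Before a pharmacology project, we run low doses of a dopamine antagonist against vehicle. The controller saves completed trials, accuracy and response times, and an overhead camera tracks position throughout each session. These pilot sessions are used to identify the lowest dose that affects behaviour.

1. Treat cued performance and free movement as separate outcomes, each with its own prediction. An antagonist can reduce wandering while a well-learned response stays fast and accurate, so task scores alone may put the threshold too high.

2. Extract distance travelled outside cue responses and reward trips. Those trips are trained, which makes their speed a weak check on spontaneous movement.

3. Divide that distance by the time scored, because the time available for wandering varies between sessions.

4. Compare each mouse with its matching vehicle sessions, both near the ports and away from them. Widespread reductions suggest motor suppression, while local ones may reflect engagement.

5. Count a dose as active if movement reliably falls, even with perfect task scores. If you need a task effect, test a longer pretreatment interval first, since exposure may still be rising.

6. Plot both outcomes against dose. Evidence that movement changes first is slim and comes from a different task, so the order needs confirming in this apparatus.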